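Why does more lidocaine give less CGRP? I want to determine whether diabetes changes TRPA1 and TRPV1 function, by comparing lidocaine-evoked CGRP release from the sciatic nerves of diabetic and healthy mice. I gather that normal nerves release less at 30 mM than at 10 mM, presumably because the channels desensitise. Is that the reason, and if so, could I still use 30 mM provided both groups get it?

The drop is real, but desensitisation is a conjecture, and I would not build on it. What is firm is that 30 mM releases CGRP by a route requiring neither channel, so even double knockouts resemble normal nerves. Equal release in your groups would therefore say little about channel function. At 10 mM, losing either channel removes about ninety percent of release. Diabetes might cause a much smaller change, so include a known partial inhibition to establish that you can detect one. Compare baseline-subtracted release from your two groups at 10 mM.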